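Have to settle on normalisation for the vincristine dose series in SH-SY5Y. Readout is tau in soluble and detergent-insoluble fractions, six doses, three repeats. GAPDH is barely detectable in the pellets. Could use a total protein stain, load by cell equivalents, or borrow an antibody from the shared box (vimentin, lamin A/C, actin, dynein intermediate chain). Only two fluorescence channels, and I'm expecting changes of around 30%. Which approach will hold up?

Load by cell equivalents and report insoluble tau as a percentage of soluble plus insoluble, correcting for any extra pellet loaded. Each sample then normalises itself. Use one channel for tau and the other for a total protein stain to check recovery and transfer.

Lamin A/C is a reasonable pellet recovery check on a duplicate blot. I'd avoid vimentin, actin and dynein, since microtubule disruption can redistribute them. Dynein, for instance, can move to the detergent-resistant nuclear envelope, so its pellet band might rise with vincristine and exaggerate tau loss.

To resolve 30%, confirm tau is in the linear range with a dilution series, keep each repeat's paired fractions on one gel, and test the trend across doses.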